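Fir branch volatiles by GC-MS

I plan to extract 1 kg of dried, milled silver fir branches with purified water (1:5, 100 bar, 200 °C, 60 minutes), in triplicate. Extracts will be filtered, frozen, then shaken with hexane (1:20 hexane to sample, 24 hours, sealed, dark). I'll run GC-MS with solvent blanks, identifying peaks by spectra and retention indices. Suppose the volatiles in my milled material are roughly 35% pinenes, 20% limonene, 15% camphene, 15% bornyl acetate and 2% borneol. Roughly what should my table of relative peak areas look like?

Your table will reflect what survives the extraction and then stays in the cooled water. At 200 °C, water ionises more readily and the wood releases acetic acid. An hour should hydrolyse a substantial share of the bornyl acetate to borneol, while pinenes isomerise and hydrate to products including α-terpineol. Hydrolysing just a third of the ester would roughly triple your borneol.

Recovery probably matters even more. Hot water dissolves terpene hydrocarbons reasonably well, but their solubility falls to roughly 2–20 mg/L on cooling. If your branches hold a few grams of oil, five litres will keep only a small fraction dissolved. Most will separate onto solids, resin, vessel walls and the filter, or evaporate. Borneol and terpineol are roughly a hundred times more soluble and will reach the hexane step far more efficiently.

Expect a table dominated by oxygenated compounds, probably with borneol and α-terpineol as the leading terpenoids and borneol plausibly at tens of percent. Pinenes, camphene and limonene will probably fall from 70% combined to traces or a few percent each, with bornyl acetate depleted relative to borneol. Furfural from hemicellulose may also be prominent. Report this as the extract's composition, and run a cold solvent extract of the milled branches to see their original profile.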